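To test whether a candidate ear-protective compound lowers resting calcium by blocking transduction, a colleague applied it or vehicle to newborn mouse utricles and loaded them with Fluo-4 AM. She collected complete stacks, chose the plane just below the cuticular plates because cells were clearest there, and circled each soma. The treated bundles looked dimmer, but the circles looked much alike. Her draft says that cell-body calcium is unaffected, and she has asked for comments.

The chosen plane cuts through the organelle-rich zone where AM-loaded dye seems to accumulate and remain fluorescent regardless of transduction. Similar circles therefore cannot establish that cytosolic calcium is unchanged. She should reslice her stacks vertically and remeasure from halfway down each soma to just above its base, avoiding puncta by one rule in both groups, then normalize to vehicle. Stopping transduction removes around half the basal fluorescence in chick cochlea. Mouse utricle may behave differently, so she should first confirm the boundary with apex-to-base intensity profiles in treated and vehicle cells.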